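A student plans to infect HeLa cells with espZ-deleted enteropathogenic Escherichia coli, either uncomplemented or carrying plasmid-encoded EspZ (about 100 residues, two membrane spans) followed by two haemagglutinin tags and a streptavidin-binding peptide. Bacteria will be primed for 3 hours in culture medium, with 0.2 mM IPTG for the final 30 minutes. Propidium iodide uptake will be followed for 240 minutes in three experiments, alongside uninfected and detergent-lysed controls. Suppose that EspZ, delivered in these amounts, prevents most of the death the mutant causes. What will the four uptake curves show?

I picture a bacterium spending three hours in warm culture medium, assembling its type III secretion system. In the last half hour, IPTG switches on the plasmid, so it meets a HeLa cell already equipped to inject and stocked with EspZ. If the inducer is diluted at transfer, I could worry about the supply fading. But existing protein does not vanish, and EspZ acts early, limiting further injection once it is in the host membrane. Protection at the delivered amounts is also the premise here, so neither the short induction nor the tags give me a reason to expect failure.

Now I take the HeLa cell's side. Bacteria attach over the first tens of minutes and insert translocation pores. Could those admit propidium iodide while I am still alive? They might admit a little, but leakage would have to approach the staining of a ruptured cell to hide protection, and both strains make these pores. Without EspZ, I receive an excessive dose of effectors and lose membrane integrity, staining my nucleus brightly. With EspZ, I mostly stay sealed.

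As the hours pass, the bacteria multiply, use nutrients and acidify my medium. That could add some late damage in both infections, but four hours is an ordinary infection window, and I see nothing here suggesting enough deterioration to close the gap.

I therefore expect the detergent control to rise rapidly to a maximal plateau and the uninfected curve to stay low and nearly flat. The uncomplemented mutant should show a lag, roughly an hour or so depending on the inoculum, then climb substantially through 240 minutes, probably remaining below the detergent maximum. The EspZ-complemented curve should stay much closer to uninfected, with a modest late rise, clearly showing the protection.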